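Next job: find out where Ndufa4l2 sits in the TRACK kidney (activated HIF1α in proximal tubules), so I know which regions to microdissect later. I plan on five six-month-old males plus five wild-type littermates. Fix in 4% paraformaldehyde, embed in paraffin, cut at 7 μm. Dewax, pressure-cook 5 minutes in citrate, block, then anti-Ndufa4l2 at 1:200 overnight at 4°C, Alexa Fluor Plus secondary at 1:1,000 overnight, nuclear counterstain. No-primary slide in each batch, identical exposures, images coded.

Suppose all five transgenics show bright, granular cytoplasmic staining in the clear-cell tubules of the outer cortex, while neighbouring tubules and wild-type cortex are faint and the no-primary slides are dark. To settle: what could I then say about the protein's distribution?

If this map proved wrong despite dark no-primary slides, the likeliest fault would lie in what the primary antibody binds. Omitting it tests autofluorescence and secondary binding, but says nothing about its specificity. The obvious alternative target is Ndufa4, a related mitochondrial protein that would also give granular cytoplasmic staining.

For that to explain the result, Ndufa4 would have to be much more abundant or accessible in clear cells than in normal tubules. Yet normal cortical tubules are packed with mitochondria and already rich in Ndufa4, so substantial cross-reaction should light up wild-type cortex and neighbouring tubules too. Both are faint. Moreover, sustained HIF1α activity tends to reduce respiratory machinery, whereas Ndufa4l2 is a strongly induced HIF1α target. Cross-reaction could contribute to the faint background, but is unlikely to create the contrast.

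Another possibility is that glycogen and lipid crowd the remaining cytoplasm into thin strands, concentrating an unchanged signal. That could brighten cell rims modestly, but would hardly turn faint tubules into consistently bright ones in all five animals.

The supported reading is that, in six-month-old TRACK males, Ndufa4l2 immunoreactivity is concentrated in the clear-cell tubules of the outer cortex and is much lower in adjacent tubules and wild-type cortex. The granularity fits a mitochondrial location without proving it, and faint staining does not establish absence. Those clear-cell tubules are the right microdissection targets, with neighbouring normal-looking tubules and matching wild-type cortex as comparisons.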